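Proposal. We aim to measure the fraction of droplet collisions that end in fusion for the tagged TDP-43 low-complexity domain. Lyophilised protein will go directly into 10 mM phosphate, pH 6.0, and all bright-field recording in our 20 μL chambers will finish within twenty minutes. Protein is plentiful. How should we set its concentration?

Review. Most readers will worry about amyloid, but twenty minutes should fall well within its lag phase. The subtler issue is an open choice of dose for something that readily clumps, since such substances can act more weakly in quantity. Some plant extracts make cells leak at low doses but not at high ones, perhaps through precipitation. If you use protein freely, fusion could vanish as that leakage does, and you would understate how liquid these droplets can be.

This domain fuses well only in a narrow, modest range. By 100 μM its droplets are tiny and merely adhere. At 200 μM turbidity drops too, and dilution enlarges the droplets, so clarity cannot tell you that saturation is close. Specify about 40 μM, flanked by 20 and 80 μM. Equalise pH and sample age, and choose by merging and droplet size, looking for diameters of 2–4 μm.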